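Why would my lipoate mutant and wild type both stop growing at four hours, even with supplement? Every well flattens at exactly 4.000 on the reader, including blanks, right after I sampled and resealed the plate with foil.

The foil is almost certainly blocking the light beam. A reading of 4.000 is the reader's upper limit, and the blanks hitting it too shows that the plateau is optical. Your cells may well have carried on growing.

- Peel off the foil and read the plate again. The blanks should return to their starting values. If they don't, check that the plate is seated properly, then read an empty plate to test the instrument.
- If the run is still going, reseal with optically clear film or the type of lid you started with, and continue. For aerobic cultures, choose a gas-permeable film.
- Discard the readings taken through foil, since no correction can recover them. The first four hours remain usable and may be enough for initial growth rates.
- If the run has finished, mix the wells and take an endpoint reading, diluting any dense cultures. This may still show whether the supplement rescued the mutant.

Repeat the run if you need full curves. Foil also restricts oxygen, which can change both growth and the requirement for lipoate, so treat that endpoint as a rough guide. Next time, sample from a duplicate plate so the measured one stays sealed, and wash the inoculum in lipoate-free medium. Lipoate already inside the cells survives washing and may support a few doublings, so if the unsupplemented mutant keeps pace with wild type, repeat with starters grown in defined medium with limiting lipoate.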